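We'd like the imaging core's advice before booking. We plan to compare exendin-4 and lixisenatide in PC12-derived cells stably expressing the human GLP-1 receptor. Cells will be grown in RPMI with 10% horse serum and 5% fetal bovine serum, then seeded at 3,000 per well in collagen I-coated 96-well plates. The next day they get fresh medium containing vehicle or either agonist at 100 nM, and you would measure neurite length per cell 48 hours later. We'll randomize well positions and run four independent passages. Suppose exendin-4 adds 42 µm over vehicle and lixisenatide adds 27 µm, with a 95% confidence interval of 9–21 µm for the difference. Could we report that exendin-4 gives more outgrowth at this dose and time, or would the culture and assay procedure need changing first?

The claim is limited to one dose and one time, so I need to ask whether anything in the procedure would make even that misleading. My first thought is peptide survival over 48 hours in 15% serum. Native GLP-1 would be cleaved by DPP-4, but both of these agonists have glycine at position two and resist it. Slower losses could differ, and lixisenatide's lysine tail might change its binding to surfaces, but abundant serum protein should limit adsorption, and 100 nM is far above typical half-maximal concentrations for either. Any remaining difference in exposure would bear on the explanation without undoing the comparison.

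Could the serum mask outgrowth by keeping the cells dividing? Low serum is common for PC12 differentiation, but gains of 42 and 27 µm over vehicle would show that the assay responds as it stands. Crowding seems unlikely too. With a typical well area of 0.32 cm², seeding is about 9,400 cells per cm², which leaves room to trace neurites after three days of slow growth. Collagen I is a suitable substrate and is the same in every arm.

That leaves plate effects and replication. Randomized positions guard against edge effects tracking treatment, and four independent passages provide the right units for the interval. A difference of 15 µm, with limits of 9 and 21, is comfortably clear of zero. It wouldn't establish greater potency or maximal efficacy, but neither is being claimed.

I'm confident the experiment can be booked unchanged. With those results, it would be sound to report that exendin-4 produced 15 µm more neurite length per cell than lixisenatide (95% confidence interval 9 to 21 µm) in these cells at 100 nM after 48 hours.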